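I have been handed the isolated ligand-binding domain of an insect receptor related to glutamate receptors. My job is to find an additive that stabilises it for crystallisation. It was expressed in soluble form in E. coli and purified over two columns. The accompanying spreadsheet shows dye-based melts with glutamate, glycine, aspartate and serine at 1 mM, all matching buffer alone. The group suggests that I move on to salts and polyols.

If I write off the amino acids, I may lose the best stabiliser and later mislabel a crystal as ligand-free. This domain shares its clamshell fold with bacterial solute binding proteins, and it was made in cells full of these compounds. It could already be closed around one.

I am tempted to argue that 1 mM would add stability anyway. But those bacterial proteins can show nothing at that concentration and then gain some 10 °C from the same ligand after extensive dialysis. The evidence is limited, so I need to test whether it applies here.

I will use four buffer changes with strong stirring, because empty sites recapture escaping ligand. Then I will repeat the spreadsheet's conditions at 25 µM protein, alongside undialysed material. A lower baseline would suggest that something came off.

If nothing changes, I will try 6 M guanidine hydrochloride on a portion, refold through two dialyses, filter and rescreen, provided it melts cooperatively. Shifts of 2 °C or more will go to calorimetry. The salts can wait.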